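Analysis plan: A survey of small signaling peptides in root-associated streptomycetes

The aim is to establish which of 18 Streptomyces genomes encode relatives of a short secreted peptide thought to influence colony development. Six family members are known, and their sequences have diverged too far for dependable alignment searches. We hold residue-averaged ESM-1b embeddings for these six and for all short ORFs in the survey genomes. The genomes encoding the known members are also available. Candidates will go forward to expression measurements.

A quick cosine search could declare the family missing from genomes that contain it. Among tens of thousands of ORFs, cosine can push a true relative off every query's shortlist, so adding queries is no remedy.

Our starting metric will be Manhattan distance, d = Σ|qᵢ − xᵢ|, between unscaled query and ORF vectors, with smaller values ranked higher. We will avoid unit normalization, which makes Euclidean distance order ORFs identically to cosine.

This preference rests on limited microcin work, with inconsistent results elsewhere, and may not transfer to our family. A positive control will therefore settle the metric. Each known member will be sought in its entire source genome using the other five, under Manhattan, raw Euclidean and cosine distances. Success means a top-five rank. We will replace Manhattan only with an option that succeeds at least as often.

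For the survey, we will plot the 50 shortest distances per query and advance ORFs that recur in the top two, set apart by a gap. If the control fails, genomes without candidates will be reported as unresolved.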